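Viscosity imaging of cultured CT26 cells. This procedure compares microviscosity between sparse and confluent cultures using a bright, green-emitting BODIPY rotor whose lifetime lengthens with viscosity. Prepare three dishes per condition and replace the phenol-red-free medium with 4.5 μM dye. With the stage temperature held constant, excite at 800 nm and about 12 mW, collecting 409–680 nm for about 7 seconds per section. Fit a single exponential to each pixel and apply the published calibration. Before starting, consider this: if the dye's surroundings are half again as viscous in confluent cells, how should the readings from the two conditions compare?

The confluent cultures should show a longer fluorescence lifetime, and the calibration should convert it to a viscosity about 1.5 times that of the sparse cultures. The lifetime itself will rise by less than 50%.

A more viscous environment slows the internal rotation that lets the excited dye relax without emitting. Over the useful range, lifetime follows viscosity raised to a power that is often around 0.5 to 0.7 for these rotors. As a rough estimate, a 1.5-fold increase in viscosity therefore lengthens the lifetime by 20–35%, taking a reading of 2.0 ns to about 2.4–2.7 ns. That difference is readily resolved by lifetime imaging.

Two-photon excitation at 800 nm also excites cellular NAD(P)H and flavins, and the broad collection band admits their emission. To distort the comparison, they would need to supply a substantial share of the photons in the stained regions. They are weak emitters beside a bright BODIPY at micromolar loading, and they are present in both conditions, so their contribution should be minor. The phenol-red-free medium keeps background low, and the constant stage temperature prevents thermal changes in viscosity from separating the groups.

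Lifetime is also largely independent of how much dye each cell takes up, so differences in brightness between sparse and crowded fields will not masquerade as viscosity. Average the calibrated values within each dish and compare the three dish means per condition, expecting a confluent-to-sparse ratio near 1.5.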